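A step meant to perform one transformation will act on anything else susceptible to it, and the extra products are easily misidentified.

Food chemists tag amines with a fluorescent reagent and expect one chromatographic peak apiece. Straight-chain amines oblige. Histamine can give three peaks of equal mass, probably isomers, and one can be counted as a neighboring amine. The reagent is unchanged, but the substrate offers more possibilities.

In sequencing, an enzyme marks an RNA's end by jumping from it onto a tagged oligonucleotide. Yet the library also acquires products containing primer sequence, possibly because the enzyme jumps from the primer's end too. In both fields, carrying the tag says little about what a molecule is.

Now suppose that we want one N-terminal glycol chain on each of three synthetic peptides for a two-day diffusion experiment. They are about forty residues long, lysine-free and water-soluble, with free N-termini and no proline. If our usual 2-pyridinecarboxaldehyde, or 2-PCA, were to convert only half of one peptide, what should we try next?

You may want to add more reagent. But each peptide, like histamine, brings its own chemistry, and a wrongly attached chain, like the false sequencing tag, would be scored as success. Forcing the reaction could raise apparent yield without giving more of what we want.

Does lacking lysine protect us? In one protein scaffold, 2-PCAs form persistent adducts at unidentified sites that are neither lysine nor the N-terminus. For our peptides that is only a suspicion, but one added mass cannot dismiss it. Selectivity and stability belong to the pair.

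So screen all three peptides against different 2-PCAs, a triazolecarbaldehyde and an oxazoline, starting at 100 equivalents, pH 7.5 and 37 °C for 23 hours. Compare masses before and after removing free reagent. If double labels remain, distrust the singles and map them by tandem mass spectrometry. For each peptide, take whichever reagent leaves most correctly placed single label after two days.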